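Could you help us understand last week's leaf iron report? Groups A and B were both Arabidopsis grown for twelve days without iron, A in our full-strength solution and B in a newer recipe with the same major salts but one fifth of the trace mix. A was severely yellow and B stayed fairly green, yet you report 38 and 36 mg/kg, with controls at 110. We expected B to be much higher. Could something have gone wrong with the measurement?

A measurement error is unlikely. Both groups have about a third of the control iron, as expected after twelve days without it, and 38 and 36 mg/kg are effectively the same. Diluting the trace mix gave B no extra iron, and leaves with equal iron can differ greatly in colour.

The likeliest explanation is that B received less manganese and zinc. Iron-starved roots make more of the transporter IRT1, which also takes up these metals, and they then probably compete with the little iron in the leaf and worsen the yellowing. To check this, I would take these steps:

1. Compare manganese, zinc and copper in the same samples, expecting the first two in particular to be higher in A. If the iron was measured by ICP, those values may already exist, or leftover digest can be used.
2. Grow both recipes side by side without iron at the same volume per plant, adding a third group on B with manganese and zinc restored to full strength. If the yellowing returns, you have the cause.
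3. If it doesn't, compare solution pH, light and plant size, and repeat the iron analysis on rinsed young leaves alone, since older leaves can mask a difference.

For strong visible symptoms, stay with recipe A and allow at least 100 ml per plant, ideally 400, since crowding also cuts each plant's share of manganese and zinc. If you prefer B, confirm deficiency by root ferric reductase activity or IRT1 expression, because colour will understate it.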